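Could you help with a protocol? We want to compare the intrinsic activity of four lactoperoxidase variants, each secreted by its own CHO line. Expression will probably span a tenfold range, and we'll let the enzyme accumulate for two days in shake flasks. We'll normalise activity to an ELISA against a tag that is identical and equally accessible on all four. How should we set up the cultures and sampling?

Many would ask whether the mutations change antibody recognition, but your shared tag covers that. I'd look at the long interval between making the protein and measuring it. Molecules keep reacting through such a gap, and an assay for the total can conceal the loss of the form you care about. Respiratory syncytial virus does this in the fridge: its fusion protein refolds irreversibly within days, while an antibody recognising both shapes goes on binding.

Your tag could likewise count dead enzyme, making a sound variant look defective because of the flask it came from. A close relative, myeloperoxidase, is irreversibly inactivated by hydrogen peroxide from cells and light-exposed medium, to a different degree in each line. Catalase during culture prevents nearly all of that loss. For lactoperoxidase this is only a suspicion, so test it.

Grow each line in darkened complete medium with and without catalase, titrating from about 0.5 µM. Replace the medium daily, pool harvests identically, and add 50 nM catalase on collection. Catalase competes for the assay's peroxide, so immobilise your enzyme with an antibody and wash before measuring activity. Run the ELISA in separate wells. If peroxide matters, activity per antigen should rise with catalase, and you should compare variants only at a dose where all four have reached a plateau.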